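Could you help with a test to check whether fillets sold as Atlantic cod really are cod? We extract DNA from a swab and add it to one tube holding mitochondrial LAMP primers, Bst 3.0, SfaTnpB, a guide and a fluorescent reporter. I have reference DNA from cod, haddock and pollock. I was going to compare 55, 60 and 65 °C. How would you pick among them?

Try 42–54 °C instead, every two degrees, expecting roughly 46–48 °C to win. Your settings could all amplify without fluorescing, even though isolated SfaTnpB works at 55 °C. An active nuclease cuts reporter after reporter, so you need less amplicon than a gel would show.

Compare reporter fluorescence against blanks, and dilute primers and polymerase if they dampen cleavage. Then keep the temperature that reliably finds the least cod DNA in 40 minutes while blanks stay dark. Experience with this pairing is limited, so confirm against qPCR, including haddock and pollock.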